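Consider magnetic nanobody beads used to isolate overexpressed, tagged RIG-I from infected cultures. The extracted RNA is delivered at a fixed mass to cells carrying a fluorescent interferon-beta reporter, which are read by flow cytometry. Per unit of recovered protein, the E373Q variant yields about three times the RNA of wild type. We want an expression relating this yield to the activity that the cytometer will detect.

Treat viral ligand capture as an unknown that can fall almost to zero. Let a unit of wild-type protein recover total RNA mass M, containing stimulatory mass V. Let the mutant recover Y × M, containing f × V. Its relative activity per mass is then

A = (fV / YM) / (V / M) = f / Y.

The obvious prediction, A = 1/3, silently sets f to one. Protein is limited, however, and host duplexes greatly outnumber viral ligands. Wild type hydrolyzes ATP, leaves those duplexes and samples again. E373Q stays bound, apparently leaving little protein for viral RNA. Thus f should be far below one, and fluorescence should lie near background, whichever beads are used.

To estimate f, subtract the signal of an irrelevant-protein pulldown from infected cells, read A from a wild-type dilution curve, and calculate f = A × Y. For an undetectable response, substitute the detection limit to obtain an upper bound.

This derivation assumes comparable infection and no reporter inhibition, and competition remains an inferred explanation. Check by quantifying input and bound viral RNA and by assaying mixed eluates.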